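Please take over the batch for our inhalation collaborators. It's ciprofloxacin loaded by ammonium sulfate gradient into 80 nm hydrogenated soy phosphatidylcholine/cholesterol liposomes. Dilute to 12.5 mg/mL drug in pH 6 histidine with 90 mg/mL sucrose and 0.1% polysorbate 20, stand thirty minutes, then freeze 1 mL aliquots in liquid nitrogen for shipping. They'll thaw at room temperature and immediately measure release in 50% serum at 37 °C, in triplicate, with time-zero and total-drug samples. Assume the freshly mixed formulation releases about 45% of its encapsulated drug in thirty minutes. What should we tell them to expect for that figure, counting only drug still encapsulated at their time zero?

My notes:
The easy answer is 45%, on the grounds that sucrose protects liposomes and the thawed sample is the same formulation. That holds if freezing leaves both the vesicles and their contents unchanged, so I need to consider each.

Sucrose at 90 mg/mL should limit fusion, and hydrogenated lipid with cholesterol makes a sturdy bilayer. Some drug will probably escape on thawing, especially with polysorbate present, but that appears in their time-zero sample and drops out of the requested figure. Polysorbate could also speed release in serum, although the fresh mixture already contains it, so much of that effect is in the 45%. Extra membrane damage might push the number up somewhat.

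The contents are another matter. Gradient loading packs ciprofloxacin inside at far above the nominal 12.5 mg/mL, where it can persist largely dissolved and supersaturated. Freezing concentrates it further, through ice formation or water being drawn out of the vesicles, and gives it a good opportunity to nucleate. The sucrose was added outside and will not prevent that. I would expect many vesicles to emerge holding a drug nanocrystal, perhaps stretched around it.

Would those crystals disappear on thawing? The interior volume is tiny and remains saturated, so most should survive, particularly with the assay starting immediately. Diluting into serum does not dilute the inside of an intact vesicle. Only dissolved drug crosses the membrane, and its concentration is now capped by solubility, with the crystal having to dissolve to replenish it. That should lower the fraction escaping in thirty minutes, probably by more than any lingering membrane damage raises it.

I will prepare the batch as specified and tell them to expect slower release, roughly 25 to 30% of the drug still encapsulated at time zero. I am fairly sure of the direction, while the size is only an estimate. My note will say that freezing probably crystallizes the drug, so 45% should not be their acceptance value.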